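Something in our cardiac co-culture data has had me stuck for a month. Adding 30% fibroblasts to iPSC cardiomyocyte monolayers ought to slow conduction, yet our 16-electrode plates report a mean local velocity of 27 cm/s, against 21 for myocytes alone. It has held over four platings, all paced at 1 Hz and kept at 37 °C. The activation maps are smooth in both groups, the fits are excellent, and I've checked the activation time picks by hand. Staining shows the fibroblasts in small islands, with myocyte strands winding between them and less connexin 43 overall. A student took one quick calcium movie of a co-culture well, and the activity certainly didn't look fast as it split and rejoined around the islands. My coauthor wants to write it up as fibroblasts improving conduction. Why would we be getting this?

My best bet is that the 27 cm/s is an artifact of sparse sampling. Velocity software assumes that one wavefront travels directly between electrodes. When activity splits around islands, separate branches can reach neighboring electrodes almost simultaneously, and distance divided by that tiny delay gives a huge velocity. Identical plates can therefore inflate the co-culture mean more than the control mean. Sixteen points also hide the branching, so smooth maps, excellent fits and repeatability cannot rule this out. Winding alone would lower apparent speed, so the splitting and rejoining is your best clue.

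I would check these in order:

- For inflated local estimates, plot the individual velocities and directions from your existing data, looking for a long fast tail and scattered angles. Then regress activation time on distance from the pacing site and take the inverse slope. If the advantage disappears, you have your explanation. If it persists, you still need finer maps.
- The wave may start somewhere unexpected, through distant stimulus capture or a competing pacemaker. Confirm 1:1 capture, check which electrode fires first, and pace at about 1.2 to 1.5 times threshold.
- A real increase is possible, because fibroblasts can promote myocyte alignment and maturation, and lower total connexin 43 may just reflect fewer myocytes. Normalize the staining to troponin-positive area. Even fast strands could coexist with slower conduction across the well.

The deciding experiment is to map both groups optically while recording from the electrodes, in several wells from each of three platings. Use a voltage dye such as FluoVolt at 500 frames per second or more, with pixels of about 50 µm or less and 5 to 10 µM blebbistatin if motion interferes. Measure both speed along strands and transit time over a fixed distance. Then downsample the movies in steps to just the sixteen electrode positions, repicking activation times each time, and plot velocity against spacing for both groups. If the co-cultures overtake the controls only at coarse spacing, you have demonstrated the artifact.

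Without a fast camera, seed narrow strips and time conduction from end to end. I would hold off on claiming improved conduction until one of these tests supports it, and call the current numbers apparent velocities at your electrode spacing.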